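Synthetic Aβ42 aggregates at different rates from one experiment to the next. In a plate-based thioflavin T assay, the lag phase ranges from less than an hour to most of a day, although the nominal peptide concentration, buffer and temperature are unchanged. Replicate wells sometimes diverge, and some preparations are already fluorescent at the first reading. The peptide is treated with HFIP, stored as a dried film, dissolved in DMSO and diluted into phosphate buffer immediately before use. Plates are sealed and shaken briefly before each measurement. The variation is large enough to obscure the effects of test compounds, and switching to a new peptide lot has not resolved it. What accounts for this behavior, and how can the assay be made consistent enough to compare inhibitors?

The likeliest cause is variable seeding by aggregates that survive HFIP and DMSO. Fluorescence above the dye blank at the first reading fits this, and secondary nucleation amplifies even traces.

- Dissolve peptide in 6 M guanidine hydrochloride and isolate monomer on Superdex 75 in 20 mM phosphate, 0.2 mM EDTA, pH 8. Measure its concentration, keep it on ice and use promptly. Without chromatography, try dilute NaOH followed by ultracentrifugation.
- Reduce surface effects with nonbinding plates, bubble-free pipetting and no shaking. Start with 3 µM peptide and 6 µM ThT at 37 °C.
- Match DMSO, run four replicates and normalize half-times to same-plate controls.

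If scatter persists, add 1 to 5% preformed seeds or switch to recombinant peptide. Confirm hits by sedimentation, since compounds can quench ThT.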